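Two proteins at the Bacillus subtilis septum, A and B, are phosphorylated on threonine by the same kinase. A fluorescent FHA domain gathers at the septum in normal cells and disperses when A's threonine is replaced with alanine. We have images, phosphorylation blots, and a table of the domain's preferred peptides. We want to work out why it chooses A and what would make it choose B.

The natural first move is to exchange the motifs, including +3. Consider, however, what produces the image.

For simple equilibrium binding at free sensor concentration S, a substrate holds N × S/(K + S) sensors. Here N counts accessible phosphosites, and K is the whole protein's dissociation constant. Below saturation, this gives:

Signal A / signal B ≈ (N_A/N_B) × (K_B/K_A).

N reflects abundance, exposure, and phosphate turnover. K reflects the motif plus any other contact. A swap moves only the motif, so A may keep either advantage while B stays undetectable. Images alone cannot separate the factors, and each needs testing.

To probe K, model both whole phosphoproteins with the domain. Compare interfaces and predicted aligned errors, since overall confidence may be similar. Mutate A-specific contacts beyond the motif in A, the sensor, and both. Weaker recruitment supports a contact only with unchanged phosphorylation and sensor abundance, and no aggregation.

To probe N, try domains with different peptide preferences. If all follow A, suspect availability.

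Neither explanation is firmly established, and neither guarantees a switch.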